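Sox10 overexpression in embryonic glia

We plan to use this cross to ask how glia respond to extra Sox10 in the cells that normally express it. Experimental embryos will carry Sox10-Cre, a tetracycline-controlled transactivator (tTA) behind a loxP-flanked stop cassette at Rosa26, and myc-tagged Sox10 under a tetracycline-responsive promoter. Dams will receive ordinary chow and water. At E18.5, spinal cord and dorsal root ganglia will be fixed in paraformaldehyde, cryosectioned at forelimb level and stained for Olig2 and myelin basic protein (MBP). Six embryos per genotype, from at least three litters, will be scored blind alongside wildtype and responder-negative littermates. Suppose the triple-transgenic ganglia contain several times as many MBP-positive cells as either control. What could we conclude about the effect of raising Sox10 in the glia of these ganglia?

Excision of the stop cassette is permanent, so Rosa26 will supply tTA to every descendant of a cell that once expressed Sox10-Cre. Without doxycycline, the responder can stay on in all of them. This matters in the ganglia because their sensory neurons, like their glia, come from Sox10-positive neural crest. The neurons normally switch Sox10 off, but here they are expected to keep making it.

The extra MBP-positive cells could therefore be glia responding to their own Sox10, glia responding to altered neurons, or would-be neurons diverted towards a glial programme. Sox10 can activate myelin genes directly, so ectopic MBP is plausible. Neither control separates these possibilities, since both lack the extra Sox10 in neurons and glia alike.

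We could conclude that sustained Sox10 expression in this lineage increases MBP-positive cells, but could not assign the effect to Sox10 within glia. Co-staining for myc, MBP, Islet1 and FABP7 would help identify the cells involved. Establishing a glial effect needs a driver that spares neurons, such as Plp1-CreERT2 induced after sensory neurogenesis.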